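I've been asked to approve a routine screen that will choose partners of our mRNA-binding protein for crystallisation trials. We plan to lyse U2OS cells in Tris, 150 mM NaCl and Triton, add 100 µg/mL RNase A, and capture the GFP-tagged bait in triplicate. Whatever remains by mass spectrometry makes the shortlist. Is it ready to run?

We're selecting for survival of a treatment, which assumes the treatment gets everywhere. Sealed-off targets respond weakly whatever their nature. I'm reminded of tadpole tails, where the notochord, a supporting rod, stains for RNA when freshly cut but poorly once healing shuts reagents out.

Our bait's particles may likewise shut out the nuclease, probably through tight packing. RNA-tethered passengers would then pad the shortlist, and we'd waste months on pairs that never touch.

Some particles resist even this dose at 150 mM. I don't know whether ours do, so I'll ask for digests at 450 and 600 mM NaCl too, with an enzyme-free twin at all three concentrations. Proteins lost to salt alone stay unclassified. I'll shortlist those whose bait-normalised signal withstands RNase across the series.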